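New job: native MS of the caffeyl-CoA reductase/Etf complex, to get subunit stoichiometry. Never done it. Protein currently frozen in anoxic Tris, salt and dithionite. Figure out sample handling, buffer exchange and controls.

I'll exchange into anoxic ammonium acetate just before spraying, and book time with a native MS facility that has a high-mass instrument.

1. I'll thaw one aliquot in the glovebox, spin it, and check activity and size by gel filtration. I'll calculate candidate masses for CarCDE assemblies, including tags, FAD and iron-sulfur clusters.
2. I'll degas 200 mM ammonium acetate, check it's near pH 7, and exchange through two successive spin desalting columns. Tris, sodium and dithionite must go because they cause adducts and suppress signal. If the complex dissociates, I'll try 100 to 500 mM, or online size exclusion for quicker exchange.
3. I'll aim for about 20 µL at 2 to 5 µM complex, load the nanospray emitters in the box, and carry them over cold in a sealed container.
4. I'll start near 1.2 kV with gentle source settings, raising activation until peaks resolve, then further to eject subunits and confirm composition.
5. My controls will be caesium iodide for calibration, GroEL or glutamate dehydrogenase for tuning, denaturing LC-MS for subunit masses, and a dilution series to expose nonspecific oligomers. An air-exposed aliquot and activity after exchange will reveal handling damage.

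I'll expect some flavin loss, appearing as steps of about 785 Da. Mass photometry or SEC-MALS gives me an independent check, and a fallback if it won't spray.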